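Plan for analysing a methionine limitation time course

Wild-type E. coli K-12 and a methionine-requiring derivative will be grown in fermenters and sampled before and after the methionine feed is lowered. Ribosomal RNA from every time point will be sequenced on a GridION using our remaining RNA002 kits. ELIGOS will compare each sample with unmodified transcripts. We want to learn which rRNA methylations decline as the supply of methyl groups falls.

Only positions detected in identically processed, well-fed wild type and in the derivative's starting sample will be scored for decline. Otherwise, sites that are always missed would appear permanently unmethylated. Eligibility cannot follow chemical class, since m6A2030 is usually called while m6A1618 is not. The three m5C sites and m4Cm1402 usually escape detection too. Agreement between laboratories is uneven, so the analyst must check these expectations against our baseline samples.

Those samples will also serve to tune the starting thresholds, a minimum odds ratio of 2.5 and a maximum adjusted P of 0.00001. We will accept signals within about five nucleotides of a site. Ineligible or thinly covered positions will remain undetermined.

When an eligible call disappears, we will follow its error rate over time. Reaching the transcript's rate will support loss, a partial fall will suggest reduced modification, and a steady rate will indicate a threshold effect. A fall at A2030 will point to reduced RlmJ methylation, prompting inspection of rlmJ and its promoter and confirmation by SELECT.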